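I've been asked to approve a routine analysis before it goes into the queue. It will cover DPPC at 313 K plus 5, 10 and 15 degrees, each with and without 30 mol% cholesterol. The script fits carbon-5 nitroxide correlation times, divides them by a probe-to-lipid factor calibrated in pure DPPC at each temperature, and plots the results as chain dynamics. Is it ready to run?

The calibration is made in one environment and used in another. That works only if the change of environment affects reporter and subject in the same proportion. Otherwise the reporter's own response passes straight through the division and gets attributed to the subject.

Here, any extra slowing of the nitroxide would be plotted as cholesterol slowing the chains. It could recur at every temperature and look convincing.

In simulated fluid DPPC, cholesterol can leave the upper segment's effective time nearly unchanged despite ordering it strongly, while the label slows about twofold. The conversion factor then rises from roughly three to five to roughly six to ten. I can't repair that with a fixed-diffusion cone, which predicts a host speed-up that doesn't appear. There is no proven mechanism and labs disagree, so I need to check our own force field.

I'll hold the job and add the host axis, the normalised cross product of the two C–H bonds at sn-2 carbon 5. For every composition and temperature, I'll confirm that its second-rank correlation function levels off, fit order and effective time separately, and plot those.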